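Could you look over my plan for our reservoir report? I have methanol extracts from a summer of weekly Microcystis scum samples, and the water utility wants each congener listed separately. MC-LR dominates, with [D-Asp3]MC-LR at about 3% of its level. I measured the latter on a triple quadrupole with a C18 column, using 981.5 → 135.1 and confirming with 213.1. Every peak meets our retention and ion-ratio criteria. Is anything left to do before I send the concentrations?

Peaks like yours arise from everything of that mass eluting at that moment. MC-LR can come with isomers of your analyte that lack an Adda backbone methyl, coelute on C18 and yield both 135.1 and 213.1. They inflate the result while your criteria still pass. Reinject extracts and standards, quantifying on 981.5 → 539.3 and qualifying on 375.2, which together locate the missing methyl. Also record the counterparts shifted by 14 Da, 553.3 and 361.2. If both peak beneath your analyte, the isomers are present and your original figures are sums.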